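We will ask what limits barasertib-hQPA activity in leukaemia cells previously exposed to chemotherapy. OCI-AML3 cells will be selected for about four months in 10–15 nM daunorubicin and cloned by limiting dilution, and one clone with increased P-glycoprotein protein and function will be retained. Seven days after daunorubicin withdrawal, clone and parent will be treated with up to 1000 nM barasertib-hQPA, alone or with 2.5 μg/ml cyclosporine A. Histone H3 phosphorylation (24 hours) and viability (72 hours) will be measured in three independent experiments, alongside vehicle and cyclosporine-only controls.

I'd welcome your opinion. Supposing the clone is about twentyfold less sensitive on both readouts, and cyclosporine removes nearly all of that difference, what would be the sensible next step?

Next, confirm that P-glycoprotein efflux causes the resistance by using a selective inhibitor such as zosuquidar, or ABCB1 knockout, and measuring intracellular barasertib-hQPA. I would expect accumulation and sensitivity to return towards parental levels.

Efflux is the best reading of this result. The shift in histone H3 phosphorylation places the resistance at or before Aurora B inhibition, while near-complete reversal argues against an altered kinase. Four months of selection and cloning could introduce other changes, but any that are insensitive to cyclosporine evidently contribute little. Cyclosporine also inhibits BCRP and MRP1, which is why the selective test is useful. If it agrees, examine primary samples from previously treated patients, grouped by P-glycoprotein function.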